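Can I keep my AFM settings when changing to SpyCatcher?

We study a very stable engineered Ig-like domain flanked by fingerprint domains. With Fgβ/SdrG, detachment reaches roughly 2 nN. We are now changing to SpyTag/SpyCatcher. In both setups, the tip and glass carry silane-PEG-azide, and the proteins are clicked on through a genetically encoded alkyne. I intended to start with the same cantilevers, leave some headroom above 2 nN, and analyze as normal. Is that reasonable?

Yes, go ahead with that plan.

The thing to check before such a change is the anchor chemistry. With fresh maleimide-thiol anchors, covalent pickup can give a lower maximum than a strong reversible pair. The likely reason is that repeated reversible pulls promote hydrolysis of the succinimide ring and so toughen the anchors, whereas a covalent tether is broken on its first loading, before that can happen.

Your proteins are attached by azide-alkyne coupling on both sides. There is no maleimide-thiol adduct to open, so this gives you no reason to predict a drop. An alkaline soak or a pre-stretching routine would have no such ring to act on, and the soak could harm your protein.

The ordinary procedure applies:

1. Calibrate deflection sensitivity and spring constant for each cantilever. Confirm that the detector stays linear over your intended range, including the headroom.

2. Collect a short initial run to check pickup frequency and make sure that rupture peaks are not clipped. This also tells you the actual ceiling, since covalent links, including those to the glass, have finite strength.

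3. Keep surface density low, and accept only single tethers with the expected fingerprint pattern and contour length.

4. Watch the pickup rate. Each covalent capture uses up a SpyCatcher on the tip, so have spare tips ready.

5. For each accepted curve, multiply retraction speed by the slope of force versus piezo displacement immediately before rupture. That gives the loading rate, which should be matched when comparing the two handles.

6. Summarize detachment by the median and an upper percentile. The single largest value favors whichever dataset has more events.

7. Report unfolding forces where you see them. If the domain remains folded, state the forces that those tethers attained and make no claim beyond them.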